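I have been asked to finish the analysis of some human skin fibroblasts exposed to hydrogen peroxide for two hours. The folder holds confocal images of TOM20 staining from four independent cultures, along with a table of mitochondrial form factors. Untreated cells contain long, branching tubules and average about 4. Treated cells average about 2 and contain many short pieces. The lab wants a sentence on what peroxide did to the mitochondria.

What do the controls look like? That decides how I read perimeter²/(4π × area). If they were dots scoring near the minimum of 1, budding during fission could push the score up, and I would need a separate size measurement to tell which way things had gone. These controls are branching tubules at about 4, so that difficulty does not arise. Breaking tubules into short pieces lowers the score, and the table and images both show this. I will use the ordinary reading and write that peroxide fragmented the mitochondrial network.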